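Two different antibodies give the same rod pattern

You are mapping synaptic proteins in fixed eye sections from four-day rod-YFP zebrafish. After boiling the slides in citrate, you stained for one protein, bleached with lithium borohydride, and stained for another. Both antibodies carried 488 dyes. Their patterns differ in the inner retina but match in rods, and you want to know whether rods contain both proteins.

The shared pattern may be nothing but YFP. Unlike GFP, it can stay bright through boiling citrate, and it can resist borohydride too. Leave both proteins unassigned in rods, and restain each in far-red, keeping green as the rod marker. Believe only labelling that disappears when you omit the primary in the same line. Quenching varies among labs, so image an unstained section before and after your treatments at the staining exposure. Green becomes available only if those rods end up as dark as a treated non-transgenic sibling's.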